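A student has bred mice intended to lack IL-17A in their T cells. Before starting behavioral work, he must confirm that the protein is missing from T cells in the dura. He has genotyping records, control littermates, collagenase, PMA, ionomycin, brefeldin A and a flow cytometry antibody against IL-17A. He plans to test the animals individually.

1. How should he sequence the preparation?

He should incubate each intact dura with PMA, ionomycin and brefeldin A for four hours at 37°C, digest it next, and stain last.

2. Why not begin by isolating the cells?

Stimulation after digestion is said to reduce viability substantially. With few survivors, even a control mouse might show no positive cells by chance.

3. How certain is the benefit?

It remains an unquantified report from one source. He can test it by comparing viability and live T cell counts under both sequences in control duras.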